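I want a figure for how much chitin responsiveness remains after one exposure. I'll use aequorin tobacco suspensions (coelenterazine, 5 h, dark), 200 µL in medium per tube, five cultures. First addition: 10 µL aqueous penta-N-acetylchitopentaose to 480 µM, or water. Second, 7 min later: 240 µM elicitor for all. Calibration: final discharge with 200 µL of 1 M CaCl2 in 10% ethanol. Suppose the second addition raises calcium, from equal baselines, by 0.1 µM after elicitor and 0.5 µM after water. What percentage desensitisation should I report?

The calculation compares two responses to the same second addition, so it holds if the treatments differ only in prior elicitor exposure and the reporter reads both fairly.

One concern is that the large first dose disturbs the cells osmotically. However, 480 µM of a neutral oligosaccharide contributes only about 0.5 mOsm/L, against roughly 150 to 200 mOsm/L in a typical sucrose-containing medium. The 10 µL addition dilutes the medium by about 5%, a much larger change that the water control shares. A difference of roughly 0.3% between treatments cannot plausibly explain a fivefold weaker response.

The first response also consumes aequorin, which could make the second flash dimmer. Calibration corrects this provided that light at each moment is divided by the total light remaining from that moment onward, including the final discharge. Brief transients around or below 1 µM should leave most of the reporter available, and roughly 0.5 M calcium with 5% ethanol after mixing is a reasonable discharge.

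Finally, the first dose is never removed, so pretreated cells go from about 480 µM to roughly 700 µM, while controls go from zero to 240 µM. Occupied receptors could contribute to the smaller increment. Yet calcium has already returned to the control baseline with elicitor present, as expected of cells that have adapted. This leaves the measurement of refractoriness intact, although it cannot identify the mechanism or show what would persist after washing.

The figure to report is 80% desensitisation, calculated as 100 × (1 − 0.1/0.5), with 20% of the response remaining. It should be calculated within each of the five cultures and described as the reduction in the calcium rise evoked by 240 µM chitopentaose, 7 minutes after a 480 µM exposure without washout.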